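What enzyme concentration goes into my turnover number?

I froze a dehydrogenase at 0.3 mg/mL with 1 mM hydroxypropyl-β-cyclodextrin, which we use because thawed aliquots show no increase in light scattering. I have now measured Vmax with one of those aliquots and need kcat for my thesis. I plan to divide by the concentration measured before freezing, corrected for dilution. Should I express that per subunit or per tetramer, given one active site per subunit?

Best answer: Aggregates form during freezing and thawing, before recording begins, and give steady scattering if they simply stop growing. Most of your enzyme could therefore be insoluble, making kcat far too low. Count subunits, but first centrifuge a thawed aliquot and calculate the loss, 1 − A/A₀, from supernatant absorbance A and never-frozen absorbance A₀. Low cyclodextrin doses help some proteins and barely rescue others. If there is loss, test up to tens or hundreds of millimolar and choose a dose that eliminates it. Then remeasure Vmax alongside never-frozen enzyme, since solubility does not establish activity.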